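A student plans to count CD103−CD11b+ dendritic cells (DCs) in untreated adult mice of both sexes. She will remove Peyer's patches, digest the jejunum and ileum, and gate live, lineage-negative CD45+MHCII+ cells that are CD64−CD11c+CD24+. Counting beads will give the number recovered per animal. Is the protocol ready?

Identity here rests on a marker rule, and such rules overcount wherever something besides the target obeys them. The protein MPP8, for example, is used to locate the HUSH silencing complex on DNA, yet also marks sites where the complex is missing.

In mouse colon, this DC gate has that weakness. About 30% of its cells are CD14+, some being true DCs and others CD64-negative macrophages, and resolving them requires both CD14 and CD26.

The error depends on those macrophages being in the sample. Jejunum and ileum are small intestine, where both CD14+ subsets are essentially absent in adult mice at steady state. CD64 exclusion is adequate there, so she should run the protocol unchanged and report the gated cells as DCs.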